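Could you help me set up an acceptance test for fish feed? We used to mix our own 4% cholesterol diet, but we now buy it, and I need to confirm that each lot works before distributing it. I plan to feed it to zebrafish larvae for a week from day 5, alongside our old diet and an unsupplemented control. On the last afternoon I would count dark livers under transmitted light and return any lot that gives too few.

Move the count back two days, and keep all three groups in clean water without food for those 48 hours. Liver opacity strengthens during that fast. On your schedule, around a third of responding larvae could look normal, so you might reject good feed, and a 24-hour wait would barely help. Compare the diets at identical microscope settings, accepting the test only if the fasted unsupplemented group stays clear. The evidence behind this interval is modest, so follow some individual larvae at 0, 24 and 48 hours before setting your pass mark.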